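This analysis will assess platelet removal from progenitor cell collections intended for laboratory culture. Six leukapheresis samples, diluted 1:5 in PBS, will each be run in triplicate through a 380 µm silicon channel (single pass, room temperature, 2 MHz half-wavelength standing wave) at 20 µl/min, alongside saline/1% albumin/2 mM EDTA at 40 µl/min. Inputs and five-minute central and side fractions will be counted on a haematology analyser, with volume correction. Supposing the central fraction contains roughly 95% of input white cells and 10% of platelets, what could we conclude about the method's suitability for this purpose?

The comparison is between diluted input and a fraction transferred largely into wash buffer. Volume correction handles dilution, but analyser background would not cancel at low platelet counts. As a rough estimate, a collection containing 1,000–2,000 × 10⁹ platelets/L gives 200–400 after dilution, and around 10–40 in the central fraction, depending on the outlet split. That is ordinarily measurable, and even a 50% error would leave removal at about 85–95%. The side fraction provides a mass balance check.

A counted cell is also not necessarily a living one. However, a channel of this width and a few centimetres long holds roughly one or two microlitres, so exposure at 60 µl/min lasts only a second or two. Cavitation is unlikely at 2 MHz and normal focusing pressures, shear is modest, and silicon conducts heat away well. Injury sufficient to undermine culture is therefore unlikely.

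Total white cells stand in for progenitors, which could in principle be concentrated in the missing 5%. That would require them to focus much less readily than other mononuclear cells. Progenitors resemble lymphocytes in size, and migration speed scales approximately with diameter squared, so they should move roughly ten times faster than platelets and follow the white cells.

The result would support the method as suitable for small-scale platelet depletion before culture, with about 90% removal, 95% white cell recovery and a nearly tenfold fall in platelets per white cell. Throughput is about 0.24 mL of original collection per hour. Viable CD34 counts and a colony assay would directly confirm the expected preservation of progenitors.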